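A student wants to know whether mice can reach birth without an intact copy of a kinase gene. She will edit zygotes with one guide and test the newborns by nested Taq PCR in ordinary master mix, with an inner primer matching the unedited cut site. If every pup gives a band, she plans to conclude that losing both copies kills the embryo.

Would bands in every pup establish lethality?

No. Small-indel alleles can amplify at the usual 1.5 mM MgCl₂, hiding living biallelic mutants.

What would expose those survivors?

Dropping to 0.8–1.0 mM removes the signal from most indels near the cut in mice. Raising the annealing temperature can work too. She should try each, because outcomes vary between laboratories.

When can she start counting?

Once a known mutant gives nothing while 1% wild type gives a band, she should screen the litters under those conditions and sequence the negative pups before judging survival.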